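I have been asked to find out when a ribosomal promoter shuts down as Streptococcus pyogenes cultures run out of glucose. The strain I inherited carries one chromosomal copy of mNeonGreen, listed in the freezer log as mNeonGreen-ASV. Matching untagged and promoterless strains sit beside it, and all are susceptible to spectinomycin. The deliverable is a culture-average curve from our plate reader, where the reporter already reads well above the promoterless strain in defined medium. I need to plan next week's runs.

Each reading sums the light from a great many cells, and their fluorescence reflects synthesis balanced against dilution and degradation. Once synthesis and growth stop, the signal falls mainly through degradation. The ASV ending on the ssrA tag speeds that fall, at a cost in brightness.

When would that cost matter? In this species, single-copy mNeonGreen with ASV can be almost invisible by widefield microscopy. If I needed individual cells over several hours, I would choose the milder LDD ending, which keeps them visible and still removes about half the signal in three hours. But I need a culture average, and my instrument already detects this strain clearly. I will keep ASV and benefit from its faster response.

First, I will grow the reporter and both controls in low-autofluorescence, RPMI-based defined medium, since rich broth can mask the signal. I will confirm in the log that they share an integration site, because location affects expression.

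Second, I will calibrate decay during exponential growth by adding 100 µg/mL spectinomycin to some wells and water to others. After subtracting promoterless background at a matching density, I will calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. I expect roughly an hour and a half, although that expectation rests on one strain and promoter, so my own value takes priority.

Third, I will record fluorescence and optical density during growth, at arrest and at least hourly afterward.

Finally, I will repeat the translation block at arrest, since degradation may change when cells starve. If untreated wells fade as quickly as blocked wells, synthesis has largely stopped. If they hold their signal longer, some synthesis probably continues.

I will report timing on a scale of hours and describe it as a population average. The strain in the freezer will do the job without any new cloning.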